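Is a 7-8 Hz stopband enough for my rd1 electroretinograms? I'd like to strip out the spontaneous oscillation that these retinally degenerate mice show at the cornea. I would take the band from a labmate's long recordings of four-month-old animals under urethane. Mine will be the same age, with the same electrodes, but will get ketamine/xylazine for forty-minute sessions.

Your labmate's numbers come from urethane. In adult rd1 mice, that drug gives a corneal peak about 1 Hz wide near 7-8 Hz, whereas ketamine/xylazine gives one about 5 Hz wide at roughly 10-15 Hz. Your stopband would sit below the oscillation and be far too narrow. Neither spectrum has been established as the truer picture of an awake mouse, but you only need to match your own sessions. Record four-month-old animals in darkness under your ketamine/xylazine protocol, average the spectra of five-second epochs, and take the centre and width from those.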